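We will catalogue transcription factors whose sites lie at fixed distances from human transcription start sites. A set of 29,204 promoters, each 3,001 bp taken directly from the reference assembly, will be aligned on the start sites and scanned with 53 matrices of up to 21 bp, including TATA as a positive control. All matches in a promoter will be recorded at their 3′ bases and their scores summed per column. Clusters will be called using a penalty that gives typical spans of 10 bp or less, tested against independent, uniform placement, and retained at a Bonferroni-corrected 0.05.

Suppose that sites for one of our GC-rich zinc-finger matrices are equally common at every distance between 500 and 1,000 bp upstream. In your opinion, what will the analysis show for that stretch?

Let's picture the column sums across those 500 bases. Their expected height is flat, so a cluster needs either an unusually large fluctuation or a baseline that is set too low.

The fluctuations deserve a look because the sequence is unmasked and we count every match. A GC-rich matrix can match repeatedly along a G run or a short tandem repeat, so hits arrive in clumps while the test treats them as independent. However, only hits within the same span of about 10 bp reinforce a narrow cluster. A repeat with a period of ten or more contributes one, a period of five contributes two, and only the shortest periods contribute more. Repeats in unrelated promoters also fall at unrelated offsets, so they do not line up.

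We can size this roughly. Correcting for 53 matrices and about 3,000 positions puts the threshold near five standard deviations. If clumping doubled the variance, as it would if every hit came as a close pair, the effective threshold would be about 3.5. With something like a hundred effectively separate windows in our stretch, we would still have only a few percent chance of a false cluster. The nominal p-values would be too small, but a call would become likely only with about four- or fivefold variance inflation. That requires a matrix whose hits are dominated by very simple repeats, which is possible but not the usual case.

As for the baseline, GC content rises towards human start sites, so uniform placement is a poor null there. At 500 to 1,000 bp upstream we are mostly on the flank of that peak, where match density should be near or below the whole-window average.

We should most likely see a noisy, flat profile with no significant cluster in that stretch. If an isolated one appears, we should check whether it survives collapsing overlapping matches within each promoter before cataloguing it.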